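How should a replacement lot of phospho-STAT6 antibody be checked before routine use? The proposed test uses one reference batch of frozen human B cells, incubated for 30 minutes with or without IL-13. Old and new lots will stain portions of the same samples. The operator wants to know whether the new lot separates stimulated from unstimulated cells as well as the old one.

Use the side-by-side stain as proposed. Extra work is called for when phospho-STAT6 is meant to rank donors by their later response, since a bright early signal is no guarantee of next-day CD23 induction. This test involves a single reference batch and infers nothing downstream, so CD23 would add nothing to it.

Acquire both sets of tubes with identical settings, confirm that the old lot shows the expected shift with IL-13, and compare the separation. Release the new lot if it meets your normal acceptance criteria.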